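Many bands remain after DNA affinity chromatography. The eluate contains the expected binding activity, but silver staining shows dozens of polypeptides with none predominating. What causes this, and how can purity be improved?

The likeliest cause is abundant nonspecific DNA-binding proteins swamping a scarce factor. Fractionate the extract on heparin first, then incubate the active fractions with poly(dI-dC) for ten minutes before loading, using the highest dose that preserves binding in a gel shift. Load at about 0.1 M KCl, wash just below the salt concentration that releases activity, and step elute. Dilute, add fresh competitor and repeat.

Proteins also stick to the matrix and excess DNA, so use less resin, include 0.05% NP-40 and preclear on a mutant-site column.

To distinguish these causes, compare eluates from bare, mutant and wild-type resins. Bands on all three are matrix binders, while those equally strong on both DNA resins are nonspecific DNA binders. If nothing predominates, quantitative mass spectrometry of wild-type versus mutant eluates may identify the factor, though some of it can bind mutant resin too. If no candidate stands out, compare eluates after loading the mutant flow-through onto fresh wild-type resin, and vice versa. This preclears both samples and depletes the factor from the control. Check by gel shift that only wild-type resin removes the activity.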